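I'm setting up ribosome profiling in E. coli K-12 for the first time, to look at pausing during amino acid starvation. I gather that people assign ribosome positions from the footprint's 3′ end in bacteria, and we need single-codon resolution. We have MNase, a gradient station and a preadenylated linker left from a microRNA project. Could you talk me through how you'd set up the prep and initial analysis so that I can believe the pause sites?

Harvesting matters most, because filtration and chloramphenicol can create serine and glycine pauses. Following Mohammad, Green and Buskirk (2019), freeze culture directly in liquid nitrogen and cryomill with about 150 mM magnesium chloride to arrest elongation. Run starved and unstarved triplicates, plus a mupirocin control for isoleucine pauses.

Pellet ribosomes through sucrose, resuspend in ordinary buffer with 5 mM calcium, titrate MNase, and collect gradient monosomes. Select broadly, about 15 to 45 nt, and dephosphorylate before ligation. Your linker works if 3′ blocked, though randomized ends with a UMI reduce bias.

Trim, remove rRNA and tRNA, and align. Calibrate the 3′ offset on stop codons, then normalize codon density to each well-covered gene's mean, excluding gene ends. Believe pauses that replicate, put starved codons in the A site, and are absent from MNase-digested naked RNA.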